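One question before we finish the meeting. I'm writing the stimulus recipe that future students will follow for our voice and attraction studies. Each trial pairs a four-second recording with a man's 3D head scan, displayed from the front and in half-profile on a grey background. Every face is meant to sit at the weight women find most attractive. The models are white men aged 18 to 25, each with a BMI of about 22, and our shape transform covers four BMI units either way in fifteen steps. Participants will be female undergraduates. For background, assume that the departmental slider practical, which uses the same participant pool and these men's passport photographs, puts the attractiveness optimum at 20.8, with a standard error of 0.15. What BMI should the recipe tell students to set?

The tempting answer is 20.8, so let's see how much of its support carries over. The practical uses the same men and the same participant pool, which removes the usual worries about age, ethnicity and who is judging. Our transform spans roughly 18 to 26, so the value is comfortably within reach. Steps of a little over half a BMI unit are also fine enough to land close to it. The voices could change overall ratings, but we have no particular reason to expect them to move the best weight consistently.

What does change is the picture. The 20.8 came from flat, frontal passport photographs, where viewers infer weight largely from facial width and outline, both affected by camera distance. Our scans add a half-profile, which exposes cheek projection, the jawline and fullness under the chin, and they have their own rendering and lighting. A nominal BMI unit in a photographic morph also need not produce the same visible change as a unit in a 3D shape transform. The same women could therefore hold the same preference and still choose different numbers in the two formats.

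Does the small standard error protect us? It gives an interval of about 20.5 to 21.1 for the photographs, but says nothing about the difference between photographs and scans. Nor can we calculate a correction, since the extra view might reveal either unwanted fullness or gauntness. If we only needed a constant, plausible weight, that would hardly matter. Here the recipe promises the most attractive weight, and every future study will inherit the setting.

I am confident that 20.8 is unvalidated for these stimuli, although it may prove close. Since we already have the scans, transform and participants, finding out is cheap. We should run the slider task once on the scans, in both views on grey, and have the recipe specify the step nearest that measured optimum.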